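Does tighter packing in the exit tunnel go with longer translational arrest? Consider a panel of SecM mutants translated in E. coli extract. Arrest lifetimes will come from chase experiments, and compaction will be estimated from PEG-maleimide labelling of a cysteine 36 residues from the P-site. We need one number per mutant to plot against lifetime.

Start with the geometry. If the tunnel protects a length T, and mutant m advances an average distance r(m) per residue, about n(m) = T/r(m) residues are protected. Compaction reduces r and increases n, so n is the number we want.

The gel reports something else. At position x, the labelled fraction is approximately F = H(m) × S(x − n(m)), where S rises from zero inside to one outside, and H is the mutant's plateau. Once a site has emerged, F equals H and no longer tracks n. In SecM, H varies between constructs and can be roughly twice as large for a compact chain as for an extended one. Scoring low F at 36 as compaction could therefore flip the slope of your plot.

Dividing by H isolates S. This argues for a scan, although its advantage over single sites has not been formally measured. Label positions 45 through 20 at intervals of five, and estimate H from the flat outer portion, extending outward if necessary. By convention, take n where F/H falls below one half and stays there on moving inward. Plot lifetime against n.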